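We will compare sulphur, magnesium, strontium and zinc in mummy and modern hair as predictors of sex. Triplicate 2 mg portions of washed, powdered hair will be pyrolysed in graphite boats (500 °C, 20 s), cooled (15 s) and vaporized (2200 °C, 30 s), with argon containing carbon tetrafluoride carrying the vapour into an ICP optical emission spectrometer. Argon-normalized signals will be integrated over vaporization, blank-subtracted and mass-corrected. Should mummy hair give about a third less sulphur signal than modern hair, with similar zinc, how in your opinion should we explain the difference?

Consider what a sulphur atom goes through in the boat. In modern hair it starts mostly in a cystine bridge. As the temperature passes roughly 250 °C, those bridges break, and by 500 °C the keratin is charring and releasing hydrogen sulphide and other volatile compounds. Twenty seconds is enough for extensive decomposition of 2 mg of powder. If our atom enters the gas, it is swept away during heating or the 15-second cooling, before integration begins. It is counted at 2200 °C only if it stayed behind in the char or as a mineral salt.

In mummy hair, the same atom may have spent centuries oxidizing to cysteic acid or sulphate, surrounded by burial salts. It could leave early as sulphur dioxide, or be held back by calcium and other metals. The two kinds of hair therefore need not retain the same fraction, and even the direction is hard to predict. Zinc is far less volatile at 500 °C and should mostly survive in both, so its agreement argues against a general weighing or transport error but says little about sulphur retention.

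The required difference is modest. As an illustration, retaining 20% of the sulphur in mummy hair and 30% in modern hair would give your entire result with identical starting contents. Real sulphur loss through keratin degradation is also plausible, but blanks, argon normalization and mass correction cannot separate the two.

I would report a third less sulphur surviving pyrolysis, most likely reflecting aged, chemically altered keratin. I would not interpret it as a third less total sulphur, or as diet or sex. Record the sulphur emission throughout the heating programme, with any vent closed if the plasma tolerates it, and measure total sulphur in a few samples of each type by combustion analysis or closed-vessel digestion. If the totals agree, pyrolysis created the gap. If they also differ by a third, the depletion is real.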